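When a little activity is enough to produce a full outcome, that outcome is a poor gauge of loss. Take platelets spreading on coated glass. Mildly inhibit their motor protein, myosin, and their pulling force drops sharply, yet they look almost normal, probably because building the normal shape takes very little myosin activity. Measure shape alone and you'd call them healthy.

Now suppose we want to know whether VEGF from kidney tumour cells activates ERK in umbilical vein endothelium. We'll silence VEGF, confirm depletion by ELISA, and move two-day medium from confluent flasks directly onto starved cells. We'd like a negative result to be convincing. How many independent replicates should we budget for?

Any such calculation assumes that less input gives visibly less output. But our siRNA, like the mild inhibitor, leaves some activity behind, and ERK may be as easily satisfied as platelet shape. Full-strength glioblastoma medium can hide a good IL-8 knockdown, probably because residual and redundant ligands saturate the response. We should suspect that here, in which case extra replicates would only make us more confident in underrating VEGF.

With platelets you change the measurement, but here you can change the dose. Titrate control medium from neat to 1:100, or until the response declines. Glioblastoma IL-8 work starts near 1:20, and this pairing needs its own figure. Pilot both media at one strength just below the plateau, calculate your replicate number from the variability there, and keep that strength throughout.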